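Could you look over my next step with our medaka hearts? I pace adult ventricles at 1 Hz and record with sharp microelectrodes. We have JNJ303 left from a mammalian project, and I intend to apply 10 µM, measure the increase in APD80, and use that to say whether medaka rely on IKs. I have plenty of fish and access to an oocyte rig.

The customary approach treats any prolongation by an IKs blocker as IKs, but it assumes that the drug's potency carries across species. In zebrafish it does not. JNJ303 hardly inhibits their Kv7.1/KCNE1 at your dose, yet it still lengthens the action potential, probably through another target. Medaka may or may not behave alike, so test that directly.

Start by calculating APD80 − APD25, the time between 25% and 80% repolarization, before and after treatment, with vehicle hearts on the same schedule. Losing IKs should stretch this interval. If APD25 grows while the interval stays put, the delay is early and suggests something else.

Next, give fresh hearts 10 µM E4031 for 30 minutes to block IKr. Confirm that the duration has settled, then add JNJ303 without removing E4031. A true IKs effect should produce a larger percentage prolongation now that less reserve remains.

Finally, use your oocyte rig to measure inhibition of medaka Kv7.1, both alone and with medaka KCNE1. Name IKs only if shape, reserve and channel potency all support it.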